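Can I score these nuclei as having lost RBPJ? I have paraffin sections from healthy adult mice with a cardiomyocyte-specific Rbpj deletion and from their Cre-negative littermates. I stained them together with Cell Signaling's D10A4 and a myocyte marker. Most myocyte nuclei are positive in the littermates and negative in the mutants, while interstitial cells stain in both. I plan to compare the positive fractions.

**Best answer:** Counting stained nuclei is the standard approach, and it fails if the antibody misses protein that is present. That can happen with clone T6709, which appears to follow Notch activation and leaves resting heart almost blank. You used D10A4, which detects total RBPJ, and your littermates stain, so go ahead. Calculate loss as 1 − (mutant positive fraction ÷ littermate positive fraction), counting only myocytes. Experience with these antibodies varies between labs, so confirm as you score that each mutant section has positive interstitial nuclei.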